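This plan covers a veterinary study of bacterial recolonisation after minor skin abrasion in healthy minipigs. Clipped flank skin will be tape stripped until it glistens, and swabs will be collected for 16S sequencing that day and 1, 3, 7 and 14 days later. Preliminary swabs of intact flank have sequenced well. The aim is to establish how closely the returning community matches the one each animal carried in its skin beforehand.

Reference depth will be chosen separately from injury depth. We will measure 16S load by qPCR after 0, 5, 10 and 15 strips, continuing if necessary, and select the deepest level dependably above blanks. Glistening skin may retain so few bacteria that its profile is mostly contamination, making recovery appear falsely poor.

On human upper buttock, about 10 strips leave a usable community and about 15 leave no detectable bacterial DNA. Even those figures are tentative and vary among laboratories, so our pilot must set the count for pigs.

One flank will carry separate 2 cm² patches for surface, intermediate and deep baselines. Each will be sampled once, directly after any stripping, with 50 firm strokes of a moistened swab, and must exceed air-exposed controls. The opposite flank will carry four unswabbed wounds, one per visit.

We will report weighted UniFrac distances to each animal's own surface and deep baselines, because the surface alone could miss a return towards the deeper community. Intact patches sampled at follow-up will indicate natural drift.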